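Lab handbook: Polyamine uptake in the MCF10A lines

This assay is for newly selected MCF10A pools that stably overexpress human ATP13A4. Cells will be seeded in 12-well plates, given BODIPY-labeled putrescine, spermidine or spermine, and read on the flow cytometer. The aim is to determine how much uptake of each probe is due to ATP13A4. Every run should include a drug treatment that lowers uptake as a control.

1. **Use methylglyoxal bis(guanylhydrazone), or MGBG, as the blocker.** This spermidine analog reduces uptake of all three probes in these cells. Benzyl viologen (1 mM, 90-minute pretreatment) lowers native uptake in MCF7 cells but gives no detectable reduction here, even though active ATP13A4 raises uptake tenfold or more. Using it would suggest that the transporter does almost nothing.

2. **Seed wild-type overexpressers, D486N overexpressers and parental cells.** D486N is inactive, so it shows what overexpressing cells take up without a working copy of the added transporter. Parental cells give the native baseline.

3. **Assign vehicle and MGBG wells to every line for each probe.** This lets you distinguish an effect on ATP13A4-driven uptake from an effect on background.

4. **Pretreat with 10 µM MGBG or vehicle for 30 minutes.** Do not dose the day before. MGBG also inhibits polyamine synthesis, and overexpressers are more sensitive to its toxicity over 24 hours.

5. **Add 1 µM labeled polyamine for 2 hours.** Keep timing equal across wells, because the signal reflects accumulated probe.

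6. **Wash, harvest and measure fluorescence with a viability stain present.** Washing removes free probe, and the stain helps you avoid mistaking cell damage for inhibition.

7. **Subtract the D486N signal from the wild-type signal.** Do this separately for vehicle and MGBG. The vehicle gap is the uptake attributable to ATP13A4, and MGBG should narrow it. Expect no detectable drop in parental cells, whose low uptake responds to neither drug.

8. **Keep attribution and inhibition separate.** MGBG may leave some transport running, so the amount it removes can understate the transporter's share. Report the vehicle gap as the ATP13A4 contribution, and show its reduction by MGBG as the blocking control.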